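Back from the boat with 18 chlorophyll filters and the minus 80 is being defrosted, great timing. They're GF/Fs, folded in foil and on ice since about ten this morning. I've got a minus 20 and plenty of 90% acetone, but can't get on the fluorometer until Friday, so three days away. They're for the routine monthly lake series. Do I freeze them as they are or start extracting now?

Freeze them as they are, now. Three days at minus 20 is fine for routine chlorophyll a, and EPA Method 445.0 allows about three and a half weeks at that temperature.

1. Seal the foil packets in a bag and put them at the back of the freezer, preferably one without automatic defrost.
2. On Thursday afternoon, extract in dim light in your usual volume of 90% acetone, typically 10 mL. Grind or sonicate if you normally do, since consistency matters for the series, and include a blank filter.
3. Steep tightly capped and dark at 4 °C in a spark-free fridge for your usual time, up to 24 hours.
4. On Friday, bring the tubes to room temperature in the dark, since fluorescence depends on temperature. Mix, centrifuge for about five minutes at 1,000 g, and read as usual with your blank and check standard.

Extracting now is the better choice only if your series normally uses a long freezer steep, in which case you need well-sealed tubes and a freezer rated for flammables.

Confirm the fluorometer slot before adding acetone, because the filters can easily wait another week if it slips. Note the storage temperature in the log, and don't bother moving them when the minus 80 is back.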